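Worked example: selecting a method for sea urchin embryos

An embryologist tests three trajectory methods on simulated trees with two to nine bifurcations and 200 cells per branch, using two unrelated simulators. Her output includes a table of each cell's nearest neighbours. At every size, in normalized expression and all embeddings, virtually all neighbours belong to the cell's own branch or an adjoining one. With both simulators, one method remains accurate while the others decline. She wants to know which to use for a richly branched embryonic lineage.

A decline of this kind can be attributed to the methods provided the simulated data retain the shape of their labelled tree. That condition can fail, notably in Splatter's paths mode, where additional branches tend to settle near non-adjacent segments. The resulting false connections harm certain methods much more than others, and the comparison must then be confined to trees without them.

Here the neighbour table settles the matter. Folding would make cells from unconnected branches neighbours, and such pairs are essentially absent even at nine bifurcations. No level needs to be excluded, and the standard analysis applies.

She should score branch assignment with normalized mutual information, which penalizes both split and merged branches. For pseudotime, she should use the longest true trajectory, since parallel branches have no common order, and compute gamma = (C − D)/(C + D), where C and D are the numbers of concordant and discordant cell pairs. Both scores can be plotted over the full range and taken at face value. The method that stays accurate under both simulators is the reasonable choice.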